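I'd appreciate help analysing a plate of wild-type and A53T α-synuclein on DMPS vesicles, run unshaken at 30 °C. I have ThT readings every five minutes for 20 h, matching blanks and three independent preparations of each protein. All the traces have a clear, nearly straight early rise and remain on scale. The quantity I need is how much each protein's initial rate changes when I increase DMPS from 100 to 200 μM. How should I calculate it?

ThT traces from α-synuclein on DMPS can have widely separated phases, with some variants surging past wild type after 200–300 h of apparent inactivity or pauses. Ranking overall aggregation therefore takes 400 h or longer. Your quantity is the initial rate, however, and you have already captured that phase in every well. Nothing that happens next week can change it, so an ordinary slope analysis will do.

Subtract the matching blank from each trace and exclude the brief period of temperature settling. Fit F = a + bt to the early linear region, where F is fluorescence, t is time and b is the slope. Choose the window by the same criterion throughout, and check the residuals for curvature.

Average the slopes of any replicate wells. For each preparation, divide the slope at 200 μM DMPS by the slope at 100 μM, then report the mean and spread of the three ratios for each protein. Describe them as changes in initial ThT rate and state the fitting window. Your 20 h recording is sufficient.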